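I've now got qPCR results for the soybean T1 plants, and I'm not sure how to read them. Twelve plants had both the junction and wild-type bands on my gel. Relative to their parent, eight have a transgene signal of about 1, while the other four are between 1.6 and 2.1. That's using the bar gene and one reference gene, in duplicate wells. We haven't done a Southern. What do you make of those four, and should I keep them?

Keep them. My best bet is that those four are homozygous, with a misleading wild-type band. Eight at 1 and four near 2 fits the expected two hemizygotes per homozygote. Soybean's genome is duplicated, and once the insertion interrupts both copies of the true target, the primers may amplify a related locus of the same size. They can still look specific on wild-type DNA, where the true target outcompetes it.

Sequence the wild-type band from those four plants themselves and compare it with the target and its duplicates. If it comes from elsewhere, redesign the primers with their 3' ends on bases unique to the target. The four should then lose the band while the eight keep it.

If the band is on target, or a sibling already gave only the junction band under the same conditions, they are more likely hemizygous with a second insertion, since bar qPCR counts copies anywhere in the genome. If the parent had two unlinked single-copy insertions, offspring hemizygous at the mapped site would read about 0.5, 1 or 1.5. A second site with several copies would push the top value towards 2. However, about a quarter should then read 0.5 or less, and you have none. The parent's copy number is unknown, so the eight are not proven single-copy either.

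Noise is also possible, because a twofold difference is only one cycle. Repeat with fresh DNA, which also addresses wild-type contamination, using matched inputs, triplicate wells and ideally a second reference gene. Digital PCR on the parent and these four would be more decisive: a parent with one copy rules out a second insertion.

Whatever you find, self them and harvest each separately, then test about 20 to 30 unselected T2 seedlings per plant for the junction and bar. A homozygote passes the junction to every seedling, while bar in seedlings lacking the junction reveals a second insertion. Use a Southern if the results still disagree.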